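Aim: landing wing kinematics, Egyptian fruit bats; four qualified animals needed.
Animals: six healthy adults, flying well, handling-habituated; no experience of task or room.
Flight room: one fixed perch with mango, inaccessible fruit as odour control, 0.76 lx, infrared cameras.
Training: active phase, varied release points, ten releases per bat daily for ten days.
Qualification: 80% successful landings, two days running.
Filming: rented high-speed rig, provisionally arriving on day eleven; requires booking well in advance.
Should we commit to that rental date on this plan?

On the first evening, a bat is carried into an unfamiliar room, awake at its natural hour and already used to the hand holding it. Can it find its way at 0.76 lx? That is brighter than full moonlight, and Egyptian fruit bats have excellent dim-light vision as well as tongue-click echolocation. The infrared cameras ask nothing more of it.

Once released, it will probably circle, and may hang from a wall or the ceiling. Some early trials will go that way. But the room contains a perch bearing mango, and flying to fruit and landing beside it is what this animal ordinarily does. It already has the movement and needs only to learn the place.

Will it learn that place within a hundred releases? Nothing in the plan would lead one to doubt it, and the difficulty emerged only when tested experimentally. Naive Egyptian fruit bats started in light this dim can fail to reach 80% success in about that many trials. Bats that first learn in a lit room, at around 28 lx, can then regain the criterion at 0.76 lx. They may learn the layout by sight and later rely on memory, though that is unproven and the evidence comes from few animals.

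Since all six share the lighting, two spare bats offer little protection. Each animal's landing score in its first sessions after dimming would show whether its learning has carried over.

Do not commit to day eleven on this plan. Train at about 28 lx, ten releases daily, until each bat scores 80% on two consecutive days. Then lower the light to 0.76 lx, leaving the perch exactly where it was, and retrain to the same standard. Hold a later provisional date and confirm it when four bats have passed in dim light.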